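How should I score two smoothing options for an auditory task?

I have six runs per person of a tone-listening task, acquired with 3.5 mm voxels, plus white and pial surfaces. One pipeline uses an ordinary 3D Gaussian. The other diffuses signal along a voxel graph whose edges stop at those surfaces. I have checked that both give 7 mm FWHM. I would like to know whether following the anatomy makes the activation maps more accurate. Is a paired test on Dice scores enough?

Best answer: Most people would start with that test and credit any win to anatomy. However, FWHM only describes spread along the available connections. Your voxels are about as thick as cortex, so the cut graph has far fewer to average. In an idealized case, a kernel two voxels wide averages about 27 voxels in a volume but nine in a sheet, leaving 1.7 times the noise standard deviation. If Dice penalizes blur, diffusion can win just by smoothing less.

The essential additions are unsmoothed data and a Gaussian that removes equally much noise.

1. Build each reference from runs you will not score. An unsmoothed reference containing the test runs probably favors light smoothing.
2. Process the test runs without smoothing and with both methods at several widths, say 3, 7, 9 and 12 mm.
3. Pass many realizations of unit-variance white noise through each pipeline on each person's own grid and graph. Include resampling, which adds smoothness.
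4. At every gray matter voxel, calculate the effective number of voxels averaged, N = 1/output variance across realizations. With weights summing to one, this is 1/Σw².
5. Narrow the Gaussian until its median N equals that of diffusion, and apply it to your runs. Compare residual variance too, because spatial correlation in real noise makes the match approximate.
6. Plot Dice, correlation and absolute error against N. A shared curve means that averaging suffices to explain the difference, while an advantage at matched N supports anatomy. If neither method beats unsmoothed data, say that the winner degraded agreement less.
7. Report between-run reliability and the share of active voxels in gray matter separately. Maps can become more repeatable without becoming more accurate.

Constraints may really help, probably most with small voxels. How much of their advantage comes from weaker smoothing is unsettled, so let your curves decide.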